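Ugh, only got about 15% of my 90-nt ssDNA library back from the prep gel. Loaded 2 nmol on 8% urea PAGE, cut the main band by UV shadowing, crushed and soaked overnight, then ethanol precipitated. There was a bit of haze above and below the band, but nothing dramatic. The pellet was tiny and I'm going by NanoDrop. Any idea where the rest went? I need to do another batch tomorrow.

Most was probably left in the gel or lost during precipitation. Crude 90-mer also contains plenty of truncated material, so even a good prep may return only 30 to 50%. For tomorrow:

- Crush finely, freeze and thaw, then rotate overnight at 37 °C in at least three gel volumes of 300 mM NaCl, 10 mM Tris and 1 mM EDTA. Elute again for two hours.
- Add 20 µg glycogen and three volumes of ethanol, chill for an hour, and spin at full speed for 30 minutes. Concentrate large eluates with butanol first.
- Cut slightly wider, since libraries run broad, and keep UV exposure brief.

If you kept the gel pieces and supernatant, re-elute and respin them separately to locate the loss. Check that the NanoDrop was set to ssDNA. Expect about 56 µg for 2 nmol.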